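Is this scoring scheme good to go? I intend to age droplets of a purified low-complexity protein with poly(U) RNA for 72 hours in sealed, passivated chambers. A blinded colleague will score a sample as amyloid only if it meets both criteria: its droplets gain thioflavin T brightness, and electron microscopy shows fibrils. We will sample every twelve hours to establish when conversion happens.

Best answer: When every test must pass, one insensitive test can veto the rest. Looking for extra light from something already luminous may be just such a test.

Here that is your brightness criterion. Condensates stain from the start, and those of at least one protein stay round and look no brighter as the sample forms amyloid, for reasons unknown. You could have fibrils on the grid and still score every time point negative.

Remove that criterion altogether. Follow whole-sample fluorescence in a sealed plate at constant temperature, with 10–20 µM dye and readings every 15 minutes from mixing. Subtract a blank containing dye and poly(U), and use the half-time of the rise from fresh signal to plateau as your timing. Then have your colleague confirm by electron microscopy that aged samples contain unbranched fibrils that fresh ones lack.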